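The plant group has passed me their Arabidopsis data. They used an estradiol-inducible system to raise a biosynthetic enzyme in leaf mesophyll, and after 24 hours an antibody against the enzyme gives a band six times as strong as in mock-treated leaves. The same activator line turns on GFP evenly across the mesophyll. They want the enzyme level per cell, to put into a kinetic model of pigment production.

Before I assign six to every cell, I need to see the enzyme in place. The GFP tells me that the activator works everywhere, but a different product may accumulate patchily. Grinding leaves erases that pattern, and more extracts will not recover it.

First, I will immunostain the enzyme in treated and mock leaf sections, matching plant age, estradiol dose and the 24 hours.

Second, I will locate mesophyll cells with a separate nuclear dye, so that unstained cells enter the denominator. I will keep the brightest below saturation and subtract background, including autofluorescence.

Third comes the deciding step, which is to plot the intensities. If all cells move up together, six stands. If not, I will draw a threshold from the mock sections and find the responding fraction, f, for each plant.

Fourth, I will convert the bulk ratio B to the responders' ratio with R = [B − (1 − f)r]/f, where r is the other cells' level relative to baseline. Supposing f = 0.25 and r = 1, R would be 21, and most cells would have gained nothing. This assumes comparable cell sizes and baselines. Faint induction that I miss makes R too high, while unresponsive veins or epidermis in the extract make it too low.

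Fifth, I will bootstrap over plants, try other thresholds and compare R with the imaged brightness, bearing in mind that signal in one compartment need not track total protein.

Sixth, I will run the kinetics for each group and combine the outputs with weights f and 1 − f. If substrate becomes limiting in responders, the average enzyme level would overpredict pigment.

Should the antibody fail on sections, I will label six a tissue average and model a range of f. The evidence for this patchiness is narrow and comes from flies, so these leaves may well prove uniform.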